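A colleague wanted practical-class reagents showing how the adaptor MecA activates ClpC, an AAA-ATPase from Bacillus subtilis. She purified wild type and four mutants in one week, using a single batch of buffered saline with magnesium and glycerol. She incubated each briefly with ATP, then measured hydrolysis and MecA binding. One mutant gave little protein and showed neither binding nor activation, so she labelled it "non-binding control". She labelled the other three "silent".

These labels are premature. Using one buffer looks fair, but it contained no nucleotide, and variants can differ in how they respond to that absence. One may lose an interaction it is capable of making, while another looks ordinary despite having altered basal activity. A short ATP incubation cannot be counted on to reset either. Her two assays agree, but both used material with the same history.

The essential correction is to make all five proteins in two ways. She should halve each cell suspension before breaking the cells, process one half as before, and include 1 mM ADP in every buffer for the other, down to the last sizing column. Magnesium and all other ingredients must stay the same.

She should quantify protein with Bradford reagent, since ADP interferes with ultraviolet readings, and note each yield. Better recovery of the scarce mutant with ADP would be a warning, although good recovery does not clear the others. ADP can also reduce yield or binding, even for wild type, so simply switching buffers is insufficient.

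Free ADP entering an assay equals its buffer concentration divided by the dilution factor, which gives 50 µM after twentyfold dilution. She should bring all reactions to the same level so that direct inhibition is not confused with history.

Next she needs specific activities without MecA and with saturating MecA, together with their ratio. Binding should be recorded for both preparations with ATP matched between sample and running buffer. Dissociation matters too, because an unstimulated mutant might bind and fail to release. Each mutant belongs beside wild type from the same condition, repeated with independent preparations.

If binding appears only with ADP, the label should say "did not bind when purified without nucleotide" and give both results. Any explanation would need folding, assembly and bound-nucleotide measurements. Support for this precaution is limited to one ATPase, so a small ClpC pilot is a sensible start.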